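A muscle biologist would naturally assume that deleting a gene removes its enzyme within a week or two. I have been reading that CaMKII can apparently last for months in dormant mouse muscle stem cells, so repair after deletion probably still benefits from it. What I take from this is that a genotype can say "off" while the product is still there.

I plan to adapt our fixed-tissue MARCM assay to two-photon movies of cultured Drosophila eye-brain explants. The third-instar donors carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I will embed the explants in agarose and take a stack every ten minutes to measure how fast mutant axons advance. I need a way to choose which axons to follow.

If I simply choose green ones, I too am inferring absence from a genotype, and any product outside the intended cells will fool me. Gal80 is my version of the deletion, and nonclonal GFP my version of the lingering enzyme. If that GFP lies in a nerve that has finished extending, I could film it for hours and report stalled mutant growth.

I cannot assume that leftover protein is the mechanism in flies, so the muscle remedy of depleting it first doesn't transfer. I need anatomy instead.

In fixed preparations of this genotype, Bolwig's nerve, the larval optic nerve, is green despite Tub-Gal80, giving one bundle through the optic stalk into the brain even without clones. I suspect that it will remain visible in culture, and will check by filming unshocked explants of the full genotype. Before each experimental movie, I will scan the disc, stalk and lobe, mark the nerve for exclusion, and choose only axons connected to green cell bodies in the disc.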